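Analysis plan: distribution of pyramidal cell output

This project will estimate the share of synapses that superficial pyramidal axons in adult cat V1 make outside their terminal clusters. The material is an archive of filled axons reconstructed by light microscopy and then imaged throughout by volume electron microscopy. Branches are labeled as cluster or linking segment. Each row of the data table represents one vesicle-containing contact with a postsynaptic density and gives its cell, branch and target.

Synapse numbers will be taken directly from row counts. A conversion would be needed if the rows were swellings identified only by light microscopy, because roughly half of those on linking segments contain mitochondria but no vesicles and make no synapse. We would then weight linking counts by about 0.55 and cluster counts by about 1. Here every row is already an identified synapse, so both compartments receive a weight of 1. Further discounting would understate output between clusters.

We will first remove duplicate entries where image volumes overlap. For each cell, we will then count linking rows, L, and cluster rows, C, and calculate the share outside clusters as L/(L + C). Branches that leave the tissue will be flagged as incomplete, and the summary will be repeated without the affected cells.

The cell will be the unit of replication. We will show the individual shares with their mean and range, and interpret them as proportions of anatomical contacts without drawing conclusions about synaptic strength.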